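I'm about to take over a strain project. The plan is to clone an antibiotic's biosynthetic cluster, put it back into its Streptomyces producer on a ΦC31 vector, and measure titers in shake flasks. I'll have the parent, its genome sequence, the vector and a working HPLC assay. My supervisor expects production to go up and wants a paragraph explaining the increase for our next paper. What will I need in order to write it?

My first thought is that more genes make more product. But the new strain will have both an extra copy and a copy in new surroundings, and comparing it with the parent or empty vector leaves those entangled. A relocated cluster can deliver the entire gain in one strain and merely restore normal titer in another. Different labs see different things, so I have to find out how mine behaves. Above all, I need a strain whose only cluster is the integrated one.

1. I'll clone the cluster from this very parent, so that a different source cannot account for the result.

2. I'll delete everything the construct carries from the native locus, including any regulatory and resistance genes on it. Anything left behind would be duplicated. Then I'll confirm that production has stopped.

3. I'll integrate the construct into the deletion strain to make R and into the parent to make D. The parent with empty vector will be E, since the vector itself can lift titer slightly in improved producers.

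4. I'll confirm copy number by qPCR and site by junction PCR. ΦC31 vectors can use secondary sites, so an outstanding clone might hold more copies than I intended.

5. I'll ferment several independent E, R and D clones beside the parent and compare whole distributions. R − E will be the gain from the relocated construct, and D − R the gain from keeping the native copy.

The paragraph then follows from where R lands. If it matches E while D is higher, I'll credit dosage. If it lies between them, I'll say that relocation and dosage both appear to contribute. If it matches D above E, I'll say that one relocated copy suffices, and credit position only after excluding sequence differences and leftover genes.

Should the deletion prove impossible, I'll write that the integrated cluster raised titer and leave the cause open. My first task is to design that deletion around the construct's exact boundaries.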